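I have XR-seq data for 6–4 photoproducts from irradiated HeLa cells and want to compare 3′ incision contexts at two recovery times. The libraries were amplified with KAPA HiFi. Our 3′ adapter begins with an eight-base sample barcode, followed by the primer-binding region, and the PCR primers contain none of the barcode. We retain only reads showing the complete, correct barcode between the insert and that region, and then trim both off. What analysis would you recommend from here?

You can use the trimmed ends directly. The concern with KAPA HiFi arises when an unligated fragment is amplified from a primer annealed within the insert, after which trimming mistakes insert bases for adapter. Your retained reads, however, all carry a barcode that ligation supplies and the primer cannot. A misprimed product would lack it and would already have failed your read selection. There is therefore no reason to discard reads for having adapter-like bases downstream.

1. Align both time points to the same human reference with identical settings, allowing mismatches. Keep confidently mapped reads, since an uncertain location gives an uncertain flank.
2. For every length, find the highest dipyrimidine frequency at any position and multiply it by the number of reads. Place your limits where this value falls away steeply. Something close to 22–30 nucleotides is typical. Use a common range for both samples.
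3. Assign each 3′ incision to the bond just past the final aligned base, taking account of which strand the read came from.
4. Pull out a fixed reference window around that bond, oriented in the direction of the read, and tabulate the bases at each position.
5. Draw background sites from comparable regions, with similar spacing from dipyrimidines. Divide observed base frequencies by background frequencies, so that the sequence needed to form a photoproduct is not credited to the nuclease.
6. Compare the recovery times within each read length as well as overall, because a change in the mixture of lengths can alter a pooled profile. Confirm that any difference is larger than the variation between replicates.

Leave out lesion mapping by cytosine deamination, which works for cyclobutane dimers but not for your photoproducts. A weak or absent motif would be unsurprising. Describe the barcode requirement in your methods so readers can see why the ends represent ligation junctions.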